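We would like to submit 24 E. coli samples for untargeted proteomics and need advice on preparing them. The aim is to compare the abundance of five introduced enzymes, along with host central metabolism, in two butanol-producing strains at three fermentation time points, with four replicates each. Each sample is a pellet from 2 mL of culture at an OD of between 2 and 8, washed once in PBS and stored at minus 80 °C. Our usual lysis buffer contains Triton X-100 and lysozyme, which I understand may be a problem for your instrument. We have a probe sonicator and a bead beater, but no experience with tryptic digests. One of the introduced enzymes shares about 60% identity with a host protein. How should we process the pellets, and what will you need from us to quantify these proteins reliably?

The simplest route is to send the frozen pellets on dry ice and request lysis and digestion with the analysis. Please skip your usual buffer, as Triton interferes with LC-MS and lysozyme adds a large unwanted protein signal.

If you need to supply lysates, resuspend in 5% SDS with 50 mM TEAB, pH 8.5, using about 50 µL per OD unit (one mL at OD 1). Heat at 95 °C for five minutes, sonicate until no longer viscous, and spin at 16,000 g for ten minutes. Measure protein by BCA and submit 50 to 100 µg at equal concentrations, keeping the remainder frozen. Confirm the buffer before starting, because SDS requires S-Trap or SP3 cleanup. Process all 24 together in random order, after practising on a spare pellet.

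Label-free DIA with a pooled quality control sample suits this design. We will need the host strain, a FASTA file of the five enzymes exactly as expressed, and a sheet listing strain, time point, replicate and harvest OD. Please flag the host homologue. At 60% identity, most tryptic peptides will differ, and quantification should use at least two unique ones. A pellet of the parent strain is a useful specificity check.

This compares each protein across samples. If you need accurate ratios between the five enzymes, request labelled peptide standards at the outset.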